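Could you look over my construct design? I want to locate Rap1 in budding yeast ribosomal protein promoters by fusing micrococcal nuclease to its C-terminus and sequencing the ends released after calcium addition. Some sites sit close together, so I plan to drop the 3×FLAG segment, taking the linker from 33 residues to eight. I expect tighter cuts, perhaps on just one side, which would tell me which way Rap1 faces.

Keep all 33 residues. Trimming to eight either leaves a factor's pattern essentially unchanged or, in bench experience, eliminates cleavage, and Rap1 cuts only with the long linker.

Digest permeabilized cells in 2 mM calcium at 30°C for about 30 seconds, and call sites against an equally normalized free nuclear nuclease control. Expect cuts on both flanks and inside the motif, which won't reveal direction. An N-terminal tag is worth trying for that, though it may not help. Validate any late, poor-motif peaks independently, and build your promoter map from the early, long-linker sample.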